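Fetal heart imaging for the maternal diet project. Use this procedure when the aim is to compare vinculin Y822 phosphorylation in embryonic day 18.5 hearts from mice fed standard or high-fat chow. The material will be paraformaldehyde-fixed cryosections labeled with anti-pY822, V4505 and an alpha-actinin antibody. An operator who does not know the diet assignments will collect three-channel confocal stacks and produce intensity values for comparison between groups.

Quantify pY822 throughout each myocyte, and judge its specificity independently of V4505. Fetal phospho-staining consists mainly of cytoplasmic puncta, so confining it to the adhesions that V4505 labels sacrifices much of the genuine signal.

1. Stain a homozygous Y822F heart of matching age in each batch, since it lacks the target site. If none is available, use a phosphatase-treated section, which checks phosphate dependence but not protein identity.

2. Run no-primary and single-antibody sections to expose background and channel crosstalk.

3. Select fields by alpha-actinin and keep cells fully in frame, so that their interiors are sampled along with their junctions.

4. Hold acquisition settings steady for comparability, and view thin projections singly and as an overlay to see both patterns.

5. Set the cutoff from the negative controls. Keep all puncta that exceed it, because specific ones often have no visible V4505 partner.

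6. Divide summed, background-subtracted pY822 by myocyte area to allow for differing amounts of muscle.

7. Average by litter, since diet is assigned to mothers, and compare those averages between diets.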